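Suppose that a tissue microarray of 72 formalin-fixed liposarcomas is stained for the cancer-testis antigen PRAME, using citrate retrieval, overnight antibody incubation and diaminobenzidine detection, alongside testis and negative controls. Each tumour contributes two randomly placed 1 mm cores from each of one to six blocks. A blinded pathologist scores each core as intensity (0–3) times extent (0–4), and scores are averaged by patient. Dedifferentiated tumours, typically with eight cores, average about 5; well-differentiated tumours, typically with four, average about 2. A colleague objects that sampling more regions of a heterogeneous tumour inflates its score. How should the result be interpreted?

I first need to ask what extra cores do to this particular score. If each patient were assigned the highest core score, or called positive whenever any core stained, eight cores would give more chances to hit a PRAME-rich patch than four, and my colleague would be right. Here, though, the cores are randomly placed and averaged. An additional core can land on a weak patch as well as a strong one, so the expected mean stays the same and only its precision improves. Multiplying intensity by extent doesn't alter that, because it happens within each core before averaging.

Could the choice of blocks matter instead? Dedifferentiated tumours often contain well-differentiated areas, so their averages depend on which components were blocked. To create a three-point gap on a twelve-point scale, blocks would have to be selected strongly for high expression, which is unlikely when they are chosen before staining. Including well-differentiated areas would more probably narrow the gap.

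I also wonder about cellularity, since a fatty core contains fewer nuclei and can look paler overall. Provided extent means the proportion of tumour cells stained, that mainly makes the well-differentiated scores noisier.

I would therefore interpret the result as higher average PRAME protein expression in dedifferentiated than in well-differentiated liposarcoma. Unequal core numbers do not inflate these means. I would compare the groups with the patient as the unit, allowing unequal variances. If my colleague wants a demonstration, repeatedly drawing two random cores per patient should return means near 5 and 2.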